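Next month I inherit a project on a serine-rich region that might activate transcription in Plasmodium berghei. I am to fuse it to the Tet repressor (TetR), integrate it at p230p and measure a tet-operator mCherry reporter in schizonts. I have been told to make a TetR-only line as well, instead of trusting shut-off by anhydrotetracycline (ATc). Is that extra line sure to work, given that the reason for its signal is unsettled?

Yes, the comparison is informative whatever causes the signal, although it does not promise a verdict on my region either way.

I need it because, in these schizonts, TetR alone can be about as bright as a fusion that ATc shuts off. The drug takes the whole protein off the operators, so shut-off says nothing about which part matters. Other fusions do rise above TetR alone, and this comparison picks them out. Bound TetR probably produces the baseline itself, but I only need to measure its height.

A significant excess lets me credit the region. A tie leaves it unproven rather than inactive, because my fusion could be active but scarcer than unfused TetR.

The matching is what I must get right. Both cassettes will go into p230p as single copies, with identical driving promoters and reporters, and I will clone by limiting dilution. Wild-type, no-operator and constitutive reporter controls will run alongside. I will compare untreated mean mCherry in Hoechst-gated schizonts across three independent experiments, and claim activation only if my fusion is significantly brighter than TetR alone.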